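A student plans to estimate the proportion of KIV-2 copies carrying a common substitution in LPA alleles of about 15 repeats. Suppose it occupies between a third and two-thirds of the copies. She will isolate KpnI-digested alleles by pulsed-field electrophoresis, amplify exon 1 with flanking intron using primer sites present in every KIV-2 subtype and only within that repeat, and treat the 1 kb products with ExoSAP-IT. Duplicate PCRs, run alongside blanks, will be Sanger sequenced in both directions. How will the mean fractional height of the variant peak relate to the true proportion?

Her measurement rests on each repeat contributing about equally to the PCR product. Separating the alleles prevents the other chromosome from diluting the signal, and primer sites shared by every subtype mean that no class of repeat should drop out. Products of essentially the same length, differing at a few internal bases, should amplify with very similar efficiency.

One concern with LPA is that the neighbouring kringle domains closely resemble KIV-2. If they amplified, they could dilute the variant or contribute a fixed difference that looks like one. Two extra normal copies would, for example, turn 8 of 15 into 8 of 17, a fall from 53% to 47%. However, her primer sites occur only within KIV-2, so a neighbouring domain would have to misprime almost as efficiently as a true target to matter. That is unlikely under ordinary stringent conditions.

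The more relevant limitation is that Sanger peak heights depend on the dye and on local terminator incorporation, so an equal mixture need not give exactly equal peaks. Duplicate PCRs will share that bias, but the two reading directions have different sequence contexts, so comparing them helps reveal it and averaging usually reduces it. As a rough estimate, the remaining error will be several percentage points, occasionally ten. One copy is worth about seven points, so this could blur neighbouring copy numbers without changing the overall proportion much. Between a third and two-thirds, both peaks will also be well above background.

You can expect the mean of variant height divided by the summed heights to approximate the true proportion, running from about 0.33 for five copies to about 0.67 for ten, and typically good to roughly one copy either way. Her plan is sound for that estimate. She would need known-ratio mixtures only if she wanted to claim an exact copy count.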